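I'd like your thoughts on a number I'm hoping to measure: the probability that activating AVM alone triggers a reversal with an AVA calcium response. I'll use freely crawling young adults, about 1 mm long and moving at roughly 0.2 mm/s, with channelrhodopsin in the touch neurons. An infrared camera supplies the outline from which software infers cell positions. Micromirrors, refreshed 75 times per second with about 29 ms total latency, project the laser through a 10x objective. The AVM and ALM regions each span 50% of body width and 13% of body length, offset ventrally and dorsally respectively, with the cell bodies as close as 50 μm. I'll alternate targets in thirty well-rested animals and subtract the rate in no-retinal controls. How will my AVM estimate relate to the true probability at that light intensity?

The first concern is that the projected pattern lags behind the worm and lands on ALM. At 0.2 mm/s, 29 ms corresponds to about 6 μm, or roughly 9 μm allowing another refresh interval. That is small beside a region 130 μm long and a cell separation of at least 50 μm. Because a crawling body largely follows its own track, the error also lies mostly along its length. Lag should seldom lose AVM or recruit ALM.

The length of the region raises a separate issue. It extends about 65 μm either side of its centre, and ALM processes run forward past AVM, so selectivity depends on the dorsoventral offset. Worms crawl on their sides, which puts ventral AVM and dorsolateral ALM in different halves of the image. The margin from ALM to the lit half is only roughly 10 μm, so scatter, body roll or outline errors could occasionally excite it. No-retinal controls would not remove this contribution. However, a large bias would require substantial ALM excitation on many trials, whereas a sharply focused ventral pattern should usually deliver only weak edge light. Confirming the ventral side in each animal and excluding deep bends protects that margin, and a narrower ventral strip would check it.

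Finally, subtraction slightly undercounts, because some trials with an evoked reversal would have contained a background reversal anyway. For independent events, the evoked probability is the observed rate minus the control rate, divided by one minus the control rate. With a 10% background, simple subtraction reads a true 50% as 45%.

The estimate should therefore be a reasonable approximation to the true AVM-only probability at that intensity, especially after this correction. Occasional ALM excitation could nudge it upward, but probably by less than the sampling uncertainty from thirty animals.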